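A short linker lying backwards in a protein's groove can fool a crystallographer. It was included merely to tether a peptide, which an enzyme would equip with the phosphate needed for binding. But the enzyme probably modifies the linker too, creating a rival that is hard to tell apart at low resolution.

Microscopists meet similar trouble when they distinguish sister chromatids by digesting a labelled DNA strand and probing its partner. Fly tissue fixed in strong acetic acid lights up even without the label, probably because the acid nicks DNA and lets digestion start on either strand.

Each procedure apparently leaves its own products among the things being studied. Now consider a choice in a food laboratory.

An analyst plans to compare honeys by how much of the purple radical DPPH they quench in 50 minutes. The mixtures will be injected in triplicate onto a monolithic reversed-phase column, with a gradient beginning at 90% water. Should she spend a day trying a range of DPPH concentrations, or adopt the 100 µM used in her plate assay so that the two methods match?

Her separation, like the enzyme and the fixative, has an opportunity to alter something vulnerable. On a conventional C18 column, watery gradients turn DPPH into DPPH-H, the very product that antioxidants make. Ten times her plate concentration can disappear entirely. If her monolith behaves similarly, which needs testing, she will either overrate the honeys or have no control peak to compare them with.

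She should spend the day. Whereas the microscopist weakens the fixative, she can keep her gradient and strengthen the reagent. That means injecting DPPH by itself, from 0.5 to 3 mM, and following the ratio of radical at 517 nm to DPPH-H at 330 nm. She should work above the point where it levels off, provided that the detector still responds linearly. A sensible first candidate is 2.5 mM, with the honey increased to suit.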